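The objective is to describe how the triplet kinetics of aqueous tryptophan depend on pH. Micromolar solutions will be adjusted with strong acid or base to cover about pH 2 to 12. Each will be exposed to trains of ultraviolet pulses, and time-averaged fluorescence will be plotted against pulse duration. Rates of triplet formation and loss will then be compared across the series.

All solutions entering the analysis will also contain 40 mM HEPES or Tris, regardless of nominal buffering range. Otherwise, the acidic samples would show an increase in emission at about 0.5–10 µs that offsets the triplet decay, falsely suggesting that acid removes the triplet. The increase is attributed to excitation disturbing a slowly recovering protonation equilibrium, and buffer evidently hastens that recovery. Smaller distortions of uncertain origin occur at higher pH without buffer, so one buffer will be used throughout.

Adequacy will be checked at the lowest pH and strongest illumination by raising buffer from zero to 40 mM. The acceptance criterion is that the increase disappears and further additions leave the shape unchanged. This matters especially for Tris, whose support is limited to lower irradiance.

Accepted curves at several irradiances will be fitted globally with triplet, radical and slow dark states. Below saturation, the intersystem crossing rate equals the triplet build-up rate divided by the product of excitation rate and fluorescence lifetime. Each pH will be assigned its own lifetime.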